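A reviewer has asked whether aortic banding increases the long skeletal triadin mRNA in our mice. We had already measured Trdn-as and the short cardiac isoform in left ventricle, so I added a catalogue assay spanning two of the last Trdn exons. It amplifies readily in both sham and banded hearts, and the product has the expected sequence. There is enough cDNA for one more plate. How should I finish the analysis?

Normally you would report fold change from that distal assay, but in heart it counts two kinds of RNA. The Trdn-as promoter also fires in the sense direction, and its transcript joins an unannotated first exon to those same late exons. The amplicons are identical, so sequencing cannot distinguish them. Spend your last plate on a pair whose forward primer precedes that promoter. Go from shared sequence near exon 8 across the splice into the first skeletal-specific exons, leaving out the cardiac-specific end. Compare banded with sham using that pair, even if its signal is much weaker.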